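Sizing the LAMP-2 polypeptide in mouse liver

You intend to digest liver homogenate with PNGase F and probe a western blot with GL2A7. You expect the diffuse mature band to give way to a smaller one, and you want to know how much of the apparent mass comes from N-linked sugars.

Be prepared for an empty lane, which gives no mass. GL2A7 loses its signal after PNGase F in mouse fibroblasts, although labs' results differ, so test your liver preparation. Blot a digest beside an identically handled enzyme-free aliquot, using GL2A7 and a digestion-tolerant LAMP-1 antibody. A blank mock or no shifted LAMP-1 calls for fixing the procedure. When only digested LAMP-2 is missing, try an antibody validated on the deglycosylated mouse protein. Use GL2A7 for sizing only once it shows a core near 40-50 kDa.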